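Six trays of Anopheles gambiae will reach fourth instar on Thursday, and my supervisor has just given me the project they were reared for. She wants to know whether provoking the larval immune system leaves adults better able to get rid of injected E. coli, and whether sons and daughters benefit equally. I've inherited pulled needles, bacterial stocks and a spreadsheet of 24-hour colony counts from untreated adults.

What I inject matters most. My instinct is to kill the bacteria so that none reach the adult, but then I should expect essentially no protection. Live E. coli ought to lower loads by well over half in males and somewhat less in females. Beads that can't be degraded also protect, so lasting through metamorphosis seems to be what counts. I'll use live cells and handle carryover on the plates.

On Wednesday I'll start a tetracycline-sensitive lab strain in LB at 37°C. On Thursday I'll set it to an OD600 around 5, load it fresh, and put 69 nL into each mesothorax. I want roughly 34,000 colony-forming units. Turbidity won't guarantee that, so I'll plate each preparation, work out colonies × dilution factor × 0.069 µL ÷ microliters plated, and correct as needed.

I need four comparison sets too. One stays untouched, one gets sterile LB, one gets culture killed for 10 minutes at 95°C, and one gets 1 µm carboxylate-modified microspheres, 0.2% solids in PBS. The case for persistence comes from very little evidence, and those last two sets let me test it here.

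When adults are five days old, I'll inject a similar number of tetracycline-resistant E. coli, wait 24 hours, grind each mosquito separately and spread it on tetracycline agar. I'll hold others back unchallenged for plain agar and hemocyte counts. If they still harbor the larval strain or have extra hemocytes, my write-up will say transstadial immune activation.

Thursday's batch is the first of at least three, each with ten or more adults of each sex per set. My model needs treatment, sex and their interaction, since males start with about half the hemocytes and carry heavier loads.

If neither live cells nor beads help, I'll inspect my injections first. If they do, I'll claim only better bacterial clearance, which needn't mean longer life or resistance to malaria parasites.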